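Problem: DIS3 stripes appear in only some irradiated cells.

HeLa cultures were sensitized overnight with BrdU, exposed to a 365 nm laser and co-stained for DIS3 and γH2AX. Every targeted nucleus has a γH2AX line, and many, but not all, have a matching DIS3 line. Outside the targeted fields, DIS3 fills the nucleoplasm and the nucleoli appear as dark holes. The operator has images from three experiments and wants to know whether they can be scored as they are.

The standard procedure is to sensitize, irradiate, stain and count, and its weakness is that it undercounts proteins held mainly in nucleoli. With EXOSC10, for instance, nucleolar brightness overwhelms the stripe, and probably little protein is free to move. That case calls for an hour in 40 nM actinomycin D before irradiation, which releases the protein by inhibiting RNA polymerase I while largely sparing the polymerase II activity that its recruitment appears to need.

Here the undamaged cells have dark nucleoli and a well-stained nucleoplasm. There is no dominant nucleolar pool to release, and the drug would only add nucleolar stress and DNA intercalation. Score the existing images.

1. Select 20–30 striped cells per preparation using the γH2AX channel.
2. Count a stripe as positive when DIS3 along it stands above the neighbouring nucleoplasm, applying one criterion throughout.
3. Divide the positive stripes by all γH2AX stripes examined and multiply by 100.
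4. Report the value for each of the three experiments, keeping the DIS3-negative stripes in the denominator.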